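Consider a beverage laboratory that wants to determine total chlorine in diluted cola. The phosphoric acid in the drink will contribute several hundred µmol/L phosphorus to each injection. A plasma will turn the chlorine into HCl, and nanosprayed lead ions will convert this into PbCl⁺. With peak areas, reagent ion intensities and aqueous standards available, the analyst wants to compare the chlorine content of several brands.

Measure each drink's effect on chlorine directly. Inject diluted cola and clean solvent, each with and without 20 µmol/L added chlorine. Subtract unspiked from spiked areas, and divide the cola difference by the solvent difference.

Reagent ion loss can be a misleading substitute. For chloramphenicol with about 500 µmol/L phosphorus as glyphosate, apex reagent ions decline by nearly a third and PbCl⁺ area by about a tenth. Scaling therefore overshoots by some 30%. Whether cola behaves similarly needs checking.

The cause is unsettled. PbH₂PO₄⁺ appears with glyphosate and may still ionize HCl, but that reaction is not established. Alternatively, chlorine impurity may add signal, and an apex reading may exaggerate depletion across the whole peak.

This uncertainty does not change the procedure, since a blank-corrected spike is workable under either explanation, even though its accuracy has not been shown to exceed that of scaling. Keep the aqueous calibration when the ratio is within tolerance of one. Otherwise dilute further or use standard addition, and subtract the reagent blank.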